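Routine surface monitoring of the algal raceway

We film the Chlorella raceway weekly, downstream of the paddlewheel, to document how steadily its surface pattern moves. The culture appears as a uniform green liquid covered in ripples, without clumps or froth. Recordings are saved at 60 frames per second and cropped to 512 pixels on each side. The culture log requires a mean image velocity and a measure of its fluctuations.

1. Give the Kanade-Lucas-Tomasi tracker a 129 × 129 window and just one pyramid level. This is the essential step. With the default 31 × 31 and three levels, points can skip between similar ripples and make steady motion look erratic. A broad window compares many ripples at once, and one level holds the search close.
2. Permit a forward-backward error of 8 pixels. The surface deforms, so demanding 0.25 can cost most trajectories.
3. Place minimum-eigenvalue seeds on numerous frames and follow each for 32 frames before and after. Starting in the middle catches more brief features.
4. Calculate v(t) = x(t+1) − x(t), then log the overall mean and the variance about it. Subtracting separate track means would erase real variation.
5. Check overlays, isolated spikes and surviving fractions with 31-, 65- and 129-pixel windows, because these settings have only qualitative support on water. Keep the largest unless a smaller one skips just as seldom.
6. Record the window size with the result, since it smooths finer motion. Do not enter the value as circulation speed, because ripples can move differently from the culture.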